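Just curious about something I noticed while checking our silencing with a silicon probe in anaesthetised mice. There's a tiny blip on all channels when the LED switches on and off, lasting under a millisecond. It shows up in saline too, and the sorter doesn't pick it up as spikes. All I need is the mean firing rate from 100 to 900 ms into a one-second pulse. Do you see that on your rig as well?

I don't have a rig myself, but that blip is a very common artefact when LEDs and silicon probes are used together, and it won't affect your measurement. Seeing it in saline tells you that it isn't neural. A brief transient on every channel at both edges is most likely electrical pickup as the LED current switches, although light striking the probe can also produce a photoelectric response.

Your window starts 100 ms after the first blip and ends 100 ms before the second. Any ringing from an ordinary spike-band filter dies away within a few milliseconds, and the sorter is ignoring the events anyway. Count the spikes from 100 to 900 ms, divide by 0.8 seconds, and compare that with a baseline of the same length ending just before light onset.

If you later want to measure the first few milliseconds of suppression, there are some easy options:

- You can interpolate across a millisecond or two at each edge before filtering, using the LED trigger times.

- Subtracting the median across channels removes most of a transient that looks the same everywhere. Your sorter may already be doing this.

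- Ramping the LED over a few milliseconds softens the artefact at its source, at the cost of a less precise onset.

For this silencing check, carry on as you are. The blip even gives you a handy confirmation that your trigger timestamps line up with the recording.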